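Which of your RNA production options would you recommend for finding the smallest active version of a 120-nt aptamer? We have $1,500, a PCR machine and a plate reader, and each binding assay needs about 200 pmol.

Your best value is T7 transcription from PCR templates, since each truncation needs only one or two new primers. For scale, 200 pmol of the 120-mer is about 8 µg, and a 20 µL high-yield reaction typically gives 50 to 100 µg, enough for six to twelve assays.

- Start with the full-length control and about eight to ten variants, trimming each end in steps of about 10 nt, with predicted helices as a rough guide only. Include paired trims, because cutting one side of a stem can mislead. Continue past an inactive variant, since a shorter one may bind again once a mispairing strand is gone.
- Put the T7 promoter on every forward primer, and start each transcript with two Gs for good yield.
- Transcribe for four hours at 37 °C, treat with DNase, and use a cleanup column that retains short RNAs. Check for a single band on a denaturing gel if you can.
- Refold all variants identically and screen near the parent's dissociation constant, since saturation hides weakened binding. Then combine the tolerated deletions, try other pairings of your existing primers, and refine in steps of 2 to 4 nt. Where binding changes sharply, finish in single steps, as one nucleotide can sometimes decide the fold.

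Allow roughly $900 for the kit, primers and cleanup, and keep the rest for chemical synthesis of one or two finalists. Synthesis becomes the better option below about 40 to 50 nt, or when you need exact ends, biotin or a fluorophore for your plate assay.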